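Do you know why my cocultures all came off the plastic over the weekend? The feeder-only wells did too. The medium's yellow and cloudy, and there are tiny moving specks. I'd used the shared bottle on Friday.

That's almost certainly bacterial contamination. Cloudy yellow medium with moving specks is the classic picture, and the acid and bacterial products would lift the cells. Since the feeder-only wells went too, the shared bottle is the main suspect, although another common reagent or the feeder stock could be responsible.

- Disinfect and discard the affected plates by your lab's procedure, typically 10% bleach for 30 minutes. Antibiotic rescue isn't worthwhile, and the data won't be usable.
- Take the bottle out of use and tell everyone who shares it today, so they can check their cultures.
- To find the source, incubate a few milliliters from it at 37°C for two to three days beside fresh medium, and test any supplements added separately. Cloudiness implicates it, though antibiotics can mask growth. Feeders that never saw that bottle are another useful check.
- Clean the hood, incubator shelves, water pan and water bath, and replace anything else opened on Friday.

Restart from a frozen feeder vial with fresh medium, and watch it for a few days, ideally without antibiotics, before adding valuable cells. If that also clouds, try an earlier freeze. Keeping your own 50 mL aliquots makes a repeat much less likely.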